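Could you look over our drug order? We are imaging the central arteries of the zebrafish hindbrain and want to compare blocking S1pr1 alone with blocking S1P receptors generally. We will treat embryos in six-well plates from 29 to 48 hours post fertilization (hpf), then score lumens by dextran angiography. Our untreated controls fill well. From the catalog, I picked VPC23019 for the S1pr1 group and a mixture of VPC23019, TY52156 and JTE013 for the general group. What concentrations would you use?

Use 100 µM TY52156 for S1pr1 and 50 µM VPC23019 alone for broad blockade. The catalog gives mammalian targets. In zebrafish, TY52156 appears selective for S1pr1, whereas VPC23019 seems also to inhibit S1pr2, S1pr3a and S1pr5a. Your design would probably compare two broad treatments. Leave out JTE013, which should resemble vehicle in S1pr2 rescue at 50 µM.

The evidence is limited and indirect, so verify the choices first.

1. Check receptor expression in your vessels, where s1pr1 and s1pr5a should dominate.
2. Give separate batches of one-cell embryos mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a or s1pr5a (300 pg each), tuning for consistent phenotypes.
3. Expose each batch to each drug or vehicle between 5.5 and 24 hpf, and score the proportion abnormal. Your selective treatment must rescue only the s1pr1 batch.
4. During the angiography experiment, add groups receiving 20 µM IWR-1 with and without antagonist. Either antagonist alone should leave capillaries normal, so recovery of the lumens lost to IWR-1 is your evidence of activity.
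5. Back up your conclusion with transient s1pr1 knockout.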